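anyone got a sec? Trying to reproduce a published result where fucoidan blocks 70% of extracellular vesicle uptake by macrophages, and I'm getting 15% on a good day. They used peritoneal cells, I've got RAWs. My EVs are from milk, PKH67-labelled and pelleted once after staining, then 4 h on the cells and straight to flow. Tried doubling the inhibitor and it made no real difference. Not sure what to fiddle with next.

I'd fix the labelling first. PKH67 forms EV-sized aggregates that pellet with your vesicles, and it labels residual milk fat and protein too, so much of your signal may not be EVs. That would fit with extra fucoidan doing nothing.

Take dye without EVs through the same staining and spin, then put it on cells. If they light up, use less dye and clean up on an iodixanol gradient, or switch to a covalent label such as CFSE followed by size exclusion. Make sure your prep removes casein, which the dye-only control won't reveal.

Next, 4 h gives other uptake routes time to catch up. Try 30 and 60 minutes with your current dose and a fifth of it, adding 100 µg/mL fucoidan 30 minutes beforehand and leaving it in. Wash well, trypsinise briefly to reduce surface-bound EVs, and compare background-subtracted medians in live cells. A 4 °C control estimates what's still stuck outside.

The cells could also really differ, since RAWs don't have the same receptor mix as peritoneal macrophages. Run labelled acetylated LDL alongside. If that isn't blocked, try another fucoidan lot or lower-passage cells. If it's blocked but clean EVs aren't, test primary macrophages and check the paper's EV source, because 15% may be the right answer for milk EVs in RAWs.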